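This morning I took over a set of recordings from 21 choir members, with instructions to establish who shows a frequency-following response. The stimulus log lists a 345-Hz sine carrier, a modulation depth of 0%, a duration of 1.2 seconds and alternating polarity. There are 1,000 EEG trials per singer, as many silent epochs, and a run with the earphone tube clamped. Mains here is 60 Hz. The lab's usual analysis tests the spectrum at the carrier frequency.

My first decision is which frequencies count. With an amplitude-modulated tone, I would include the carrier and any sidebands clear of mains harmonics, because some healthy listeners have a detectable response only at the carrier plus or minus the modulation rate. Here the depth was 0%, so the singers heard a plain sinusoid with no sidebands. The usual analysis is right, and adding targets would only raise the threshold for no benefit.

1. I will fix 345 Hz as the sole target before viewing any responses. It is clear of the nearest mains harmonics, at 300 and 360 Hz.

2. For each singer, I will average the waveforms separately by polarity and take their difference. Adding them would cancel the component I want.

3. I will transform the stretch from 0.1 to 1.1 seconds with no padding. It holds 345 whole cycles and yields bins 1 Hz apart.

4. My noise estimate will be the mean power across 335 to 344 Hz and 346 to 355 Hz. These 20 bins contain no mains harmonic or other expected response. The statistic is the power at 345 Hz divided by that mean.

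5. Provided the background is flat across this band, the statistic follows F(2, 40) when there is no response. A single test keeps the full 0.05, so every singer faces the same cutoff of 3.23.

6. I will put the silent epochs through identical processing, with matching trial counts, expecting about one false positive in twenty tests. I will also examine the clamped run, where a 345-Hz peak would point to equipment leakage that needs resolving before I trust the results.

Singers above the cutoff will be reported as responding at 345 Hz. For the others, I will look over the noise floor and the number of usable trials before writing "not detected." That entry alone does not show that anything is wrong with their hearing.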